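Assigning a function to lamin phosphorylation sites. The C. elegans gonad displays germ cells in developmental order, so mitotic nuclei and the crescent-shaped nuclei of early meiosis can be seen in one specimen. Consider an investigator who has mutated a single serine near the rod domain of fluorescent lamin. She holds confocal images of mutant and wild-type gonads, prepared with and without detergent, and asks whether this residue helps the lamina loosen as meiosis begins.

Normal washout cannot exclude a role, because neighboring sites may sustain extraction without sustaining redistribution. The untreated specimens therefore provide a primary measurement. Mean intensities in one equatorial section give each nucleus a ratio, Q = (rim − background)/(interior − background). Each gonad then yields one replicate, D = mean early meiotic Q/mean mitotic Q, which is normally below 1. A mutant D significantly closer to 1 than the wild-type value implicates the residue even when extraction appears unaffected. Experience is limited, and matched controls must take the place of a fixed threshold.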